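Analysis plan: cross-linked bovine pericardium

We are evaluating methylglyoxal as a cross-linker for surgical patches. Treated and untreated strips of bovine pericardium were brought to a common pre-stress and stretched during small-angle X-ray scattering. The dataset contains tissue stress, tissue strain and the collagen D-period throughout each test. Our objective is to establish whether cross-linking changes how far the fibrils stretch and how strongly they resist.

Methylglyoxal can shorten the starting period, D₀, so greater strain could merely reflect a shorter start. The shift in pericardium is uncertain, and we will first compare D₀ between groups. If the difference is negligible beside control extension to yield, ordinary strain will suffice.

Otherwise, our primary outcomes will be absolute D at tissue yield (0.2% offset) and stiffness, the maximum slope of smoothed fibril stress against D, in MPa/nm. We will report treated-minus-control differences as Δextension = ΔD_yield − ΔD₀, each with a confidence interval. Percentage strain will be secondary.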